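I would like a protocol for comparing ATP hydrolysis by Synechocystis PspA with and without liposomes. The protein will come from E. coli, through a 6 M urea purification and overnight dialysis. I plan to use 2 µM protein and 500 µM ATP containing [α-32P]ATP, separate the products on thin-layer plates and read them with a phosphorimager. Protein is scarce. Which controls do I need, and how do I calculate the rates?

A matched ATP-only blank for each condition will do. Refolded PspA can show traces of ATP and ADP by LC-MS/MS when none has been added, and conclusions resting on small amounts of unlabeled nucleotide require an extract of untreated protein. Your phosphorimager sees only radioactivity. Unlabeled nucleotide gives no signal wherever it comes from, and your ATP is in such excess that traces cannot appreciably dilute the label. Save the protein for replicates.

1. Prepare triplicate reactions with and without liposomes in the same magnesium-containing buffer. For each condition, prepare blanks with dialysis buffer in place of protein.
2. Bring the tubes to the assay temperature and start them all from one labeled ATP mixture, following your laboratory's rules for phosphorus-32.
3. Withdraw equal aliquots immediately and at four or five later times. Quench each in formic acid, and sample the blanks on the same schedule.
4. Spot about 1 µL of each onto PEI-cellulose and let it dry. Develop the plate in 0.5 M LiCl with 1 M formic acid. ADP travels farther than ATP, and unlabeled standards viewed under UV will confirm their positions.
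5. Dry and image the plate, choosing an exposure that does not saturate the ATP spots.
6. Subtract local plate background and calculate the fraction converted in each lane as ADP signal/(ADP signal + ATP signal).
7. Subtract the matching blank's fraction at each time. This covers both spontaneous hydrolysis and labeled ADP already in the stock.
8. Fit the early, linear part of the time course, staying below about a tenth of the ATP consumed. Multiply the slope, in fraction per minute, by 500 µM and divide by 2 µM to obtain turnovers per subunit per minute.

Compare those rates, with their replicate variation, to decide whether liposomes change the activity.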